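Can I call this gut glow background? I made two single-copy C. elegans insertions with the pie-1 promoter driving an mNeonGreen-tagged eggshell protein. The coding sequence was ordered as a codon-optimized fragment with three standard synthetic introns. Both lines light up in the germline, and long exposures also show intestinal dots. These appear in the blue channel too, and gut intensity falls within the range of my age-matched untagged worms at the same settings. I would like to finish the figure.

Yes, autofluorescence is the right reading, and you can describe the detectable expression as germline.

The case to watch for is a germline promoter attached to a genomic coding region that keeps its own introns. Those can contain enhancers, and GATA-factor sites within them are a suspected cause of intestinal expression even for supposedly oocyte-specific proteins. With that design, the promoter alone can predict too few tissues.

Your fragment was synthesized with standard artificial introns, so none of the gene's native introns came along. Predict from the promoter and any translational control by your UTR, as you normally would. You have no reason to hunt for intronic sites or rebuild anything.

Any transgene can be misexpressed through its promoter, UTRs or insertion site, but you have already done the appropriate check. Gut granules fluoresce in several channels, and your lines are no brighter there than untagged animals. For the figure, subtract the control intestinal mean, show the control spread, and include an untagged worm with identical display settings. Write "no intestinal signal was detected above background."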